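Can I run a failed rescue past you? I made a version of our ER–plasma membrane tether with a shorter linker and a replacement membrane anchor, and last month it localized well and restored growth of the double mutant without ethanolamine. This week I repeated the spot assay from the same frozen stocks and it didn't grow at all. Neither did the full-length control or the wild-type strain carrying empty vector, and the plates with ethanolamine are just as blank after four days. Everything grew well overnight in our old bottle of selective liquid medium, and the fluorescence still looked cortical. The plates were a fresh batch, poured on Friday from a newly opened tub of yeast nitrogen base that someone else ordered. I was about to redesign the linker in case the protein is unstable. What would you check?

I'd suspect the new plates, so leave the linker alone. An unstable tether can't explain why the wild type failed too, or why ethanolamine didn't help, and growth in the old liquid medium shows that the cells are alive and selectable.

Read the label on the new tub first. My best bet is that it's yeast nitrogen base without ammonium sulfate, which leaves the cells short of nitrogen. That version is used at 1.7 g/L with 5 g/L ammonium sulfate added separately, whereas the version containing it is used at 6.7 g/L. Check for other omissions too, such as vitamins or phosphate, and whether the old tub included amino acids that your strains need.

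If the labels match, the next likeliest cause is a slip on Friday, such as leaving out the glucose or using the wrong dropout mix. You want 2% glucose and supplements covering every auxotrophy except the one your plasmid complements. Also ask whether the medium was acidified or overheated, especially if the agar is soft or unusually brown.

To settle it, streak the wild type with empty vector onto a Friday plate, an older or borrowed selective plate, and YPD. Alongside, try one Friday plate spread with about 0.5 mL of sterile 25% ammonium sulfate and another with about 1 mL of 40% glucose, letting both soak in first. After two days at 30°C, growth on a supplemented plate identifies the missing ingredient. If only the older plate and YPD work, repour using borrowed, proven ingredients. If everything grows, check the water or buffer used for your dilutions and the incubator temperature.

Then repeat the assay with tenfold dilutions from an OD600 of about 0.5, with and without your usual ethanolamine, including the double mutant with empty vector. Keep ethanolamine in the mutant precultures and wash it out before spotting. I'd expect last month's rescue to come back.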